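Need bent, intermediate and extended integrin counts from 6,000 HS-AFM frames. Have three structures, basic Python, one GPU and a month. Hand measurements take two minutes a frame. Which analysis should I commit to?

Commit to automated shape measurements and a small classifier trained on your own labels. Measuring everything by hand would take 200 hours, whereas 400 frames takes about 13, and integrin extension is large enough for simple geometry to capture. You probably won't need the GPU.

In week one, flatten the frames and track the molecules with NanoLocz or scikit-image. Simulate your three structures in BioAFMviewer, in plausible surface orientations with tip radii of about 2 to 5 nm, and use those images to write down class definitions. Then measure and label 400 frames spread across molecules, movies and conditions, allowing an "unreadable" label. Have a colleague label 100 too, since your agreement sets a realistic target.

In week two, extract length along the molecule, end-to-end distance, maximum height, area and aspect ratio, and train a scikit-learn random forest with about 300 trees. Hold out whole movies for testing, because neighbouring frames are near duplicates and inflate accuracy. Check the errors for each class, expecting intermediate to be worst.

In week three, run all 6,000 and review the least confident 10%, plus 100 random confident calls. That leaves week four for repairs and figures. Report frame counts, molecule counts and the unreadable fraction, with error bars from bootstrapping molecules. Check that rejected frames aren't mostly extended molecules, whose mobile legs blur easily.

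If the outlines keep failing on molecules you can easily classify by eye, switch to fine-tuning a pretrained ResNet-18 on about 1,000 quick visual labels, with rotation augmentation. Direct matching to the three structures is better suited to rigid molecules, and integrin's flexible legs would get forced into the wrong class. If you and your colleague can't agree on intermediates, report bent versus not bent alongside the length histogram.

Your safety net is a script that shows each crop and records a keypress. At five seconds a frame, you could sort the whole set in under nine hours.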